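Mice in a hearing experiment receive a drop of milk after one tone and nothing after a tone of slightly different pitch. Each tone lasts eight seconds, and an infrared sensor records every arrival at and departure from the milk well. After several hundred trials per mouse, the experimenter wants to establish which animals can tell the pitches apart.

Suppose expectation of milk, E, drives entries, percentage time and reversed latency (eight seconds minus latency, or zero without a visit). Z-scored across one mouse's pooled trials, each measure is approximately zⱼ = aⱼE + noise.

Mice may poke, linger or hurry, so the coefficients differ between individuals. Where time's coefficient is small, time misses real discrimination.

Because E makes the responsive measures covary, their first principal component approximates it. Therefore fit loadings w separately per mouse and calculate w₁z₁ + w₂z₂ + w₃z₃, signed toward approach. Compare this score between pitches. Drift also creates covariance, so inspect and report all three raw measures.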